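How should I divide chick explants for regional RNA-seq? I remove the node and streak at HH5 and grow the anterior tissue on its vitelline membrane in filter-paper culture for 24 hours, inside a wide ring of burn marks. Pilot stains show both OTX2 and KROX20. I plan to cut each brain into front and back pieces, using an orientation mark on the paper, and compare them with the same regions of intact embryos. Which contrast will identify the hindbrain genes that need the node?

Best answer: Fix the culture before choosing a contrast, because your back piece may contain forebrain. Excision splits the neural plate. Given an open slot and room to spread, the halves fold separately, collide in front and protrude backwards into the gap. OTX2 tissue often ends up behind KROX20, so sequencing would report displaced tissue as altered gene regulation.

After cutting, clear away yolk and saline, and push the two sides together with an eyelash knife until they touch. Use a soldering iron at about 250°C to burn small spots in the membrane all around the explant, close to its edge. Confirm contact, mark the orientation and incubate. Do both the closing and the confining, since their separate effects are untested.

No burn distance is established, so pilot until the midline heals without scorching and OTX2 lies ahead of KROX20. Check CHORDIN in every sample and analyse positives separately. Compare with equally confined, stage-matched explants that retain the node. Even healed explants lack ventral markers without axial mesendoderm, so expect that difference in your gene list.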